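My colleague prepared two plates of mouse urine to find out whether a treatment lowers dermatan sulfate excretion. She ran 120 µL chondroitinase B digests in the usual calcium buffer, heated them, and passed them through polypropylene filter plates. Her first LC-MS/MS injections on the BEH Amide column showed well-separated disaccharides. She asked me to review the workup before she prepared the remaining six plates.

Relying on heat is what nearly anyone would do, and it does stop the enzyme. However, BEH Amide separation reportedly fades quickly without EDTA, letting isomers overlap and exaggerate concentrations. Calcium is the suspected cause, though evidence is sparse. Between digestion and heating, she should add 3.1 µL of 100 mM EDTA to all wells, giving 2.5 mM, and confirm that this exceeds total calcium and magnesium, urine included. She should also switch to regenerated cellulose, because her plates can shed PEG-like material. Repeated pooled injections will show whether resolution holds.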